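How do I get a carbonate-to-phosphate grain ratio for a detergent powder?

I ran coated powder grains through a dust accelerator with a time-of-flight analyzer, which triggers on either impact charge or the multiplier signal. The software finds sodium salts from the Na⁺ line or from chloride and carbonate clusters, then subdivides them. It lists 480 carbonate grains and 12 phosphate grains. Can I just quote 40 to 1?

Best answer: That may be too high. When Na⁺ starts a recording, its own line is lost. Carbonate grains still qualify through their clusters, while phosphate grains can be rejected. Tabulate both subtypes by trigger mode. If phosphate is strongly concentrated in impact-triggered spectra, recount both there and quote that ratio, assuming they trigger on impact equally readily. Should only a third of your carbonates remain, the ratio falls about threefold. This mechanism hasn't been directly tested, so trim complete spectra just past Na⁺ and see which your software still accepts.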